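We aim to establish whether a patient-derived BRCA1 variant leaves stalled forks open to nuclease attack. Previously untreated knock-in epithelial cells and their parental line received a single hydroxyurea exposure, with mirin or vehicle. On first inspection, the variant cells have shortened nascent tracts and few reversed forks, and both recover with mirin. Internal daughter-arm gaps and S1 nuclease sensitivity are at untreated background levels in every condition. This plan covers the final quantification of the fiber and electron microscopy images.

The analysis will treat recovery with mirin as evidence of degradation. That reading can fail when cells rely heavily on repriming, since mirin also suppresses the resulting detectable gaps and may redirect those forks toward reversal. Here, gaps remain at background with or without the inhibitor, so there is no elevated repriming to account for the recovery. The standard comparison is appropriate.

First, mask the sample identities and fix the exclusion rules. Discard overlapping fibers and any micrographs in which the arms of a fork cannot be traced, recording how many are removed from each condition.

Second, measure the tracts labeled before hydroxyurea was added. For each genotype and replicate, divide the median treated length by the median untreated length. Subtract this ratio from one to obtain the fraction lost, and repeat the calculation for the mirin samples.

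Third, count reversed forks and divide by the total number of interpretable forks in each preparation. Express rescue as the frequency with mirin minus the frequency with vehicle.

Fourth, compare variant and parental cells on both measures, keeping samples from the same experiment paired. Estimate whether mirin has a greater effect in the variant. Give confidence intervals based on biological replicates, because molecules from one dish are not independent tests of the genotype.

Fifth, apply the decision rule. If the full counts confirm that the variant loses both nascent DNA and reversed forks, and that mirin restores both, report a fork protection defect consistent with MRE11-dependent degradation of reversed forks. If the intervals are too wide to separate the genotypes, report the result as inconclusive.

Finally, limit the claim to fork protection under hydroxyurea. These measurements do not establish whether the variant impairs homologous recombination or raises cancer risk.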